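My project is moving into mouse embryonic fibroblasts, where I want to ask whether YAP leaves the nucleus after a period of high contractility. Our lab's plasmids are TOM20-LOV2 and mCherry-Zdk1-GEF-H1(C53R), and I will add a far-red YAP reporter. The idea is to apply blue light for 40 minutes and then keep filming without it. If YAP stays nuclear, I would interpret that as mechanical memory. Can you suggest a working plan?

Before calling anything memory, show that GEF-H1 has returned to mitochondria in that same cell. Your anchor releases it, but there are anecdotal signs of poor recapture and aggregation. In transiently transfected U2OS cells, even the redesigned NTOM20-CCL-moxBFP-CCL-LOV2 recovers it in only about half of cells after prolonged light. Fibroblasts may behave differently, so run a pilot before rebuilding anything.

1. Image mCherry by epifluorescence before light, after release and through about 30 minutes of darkness. Measure cytosol away from the nucleus and packed mitochondria.
2. Do this with your 40-minute exposure and with a brief pulse that frees a similar amount.
3. Count a cell as recovered when its cytosolic signal falls toward baseline and its mitochondrial signal returns. Note its expression level and any aggregates.
4. If only the long exposure fails, try a shorter one. If failure follows expression, try another plasmid ratio. If it follows aggregates, test the redesigned anchor beside yours. If recapture is complete, keep your anchor.
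5. In the main experiment, score recovery in every cell before looking at YAP. Use the pilot's yield to decide how many cells to film.
6. In recovered cells, check whether nuclear YAP declines as cytosolic cargo falls. Report how many cells you left out.

Why would cargo stay in the cytosol when LOV2 reverts so quickly in the dark? The cause isn't known. Aggregates might interfere with rebinding, but that is a guess. The amounts of anchor and cargo, or the long exposure to light and active GEF-H1, could be responsible instead. Checking each cell protects you whichever explanation is right, because it removes cells in which the stimulus never ended.

Run the pilot with your present plasmids, and consider memory only where YAP stays nuclear after confirmed recapture.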